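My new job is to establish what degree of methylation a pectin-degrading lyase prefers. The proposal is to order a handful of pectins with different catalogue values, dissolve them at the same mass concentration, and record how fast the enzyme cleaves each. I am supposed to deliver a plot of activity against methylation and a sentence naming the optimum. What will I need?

Every point on that plot will come from a separately manufactured material, with its own size and composition. Many of these lyases work faster on smaller pectins, and the shorter chains seem responsible. Size can even override methylation in a ranking. Concentration matters too, as a preference arising mainly from Km fades toward saturation.

I therefore need my own measurements of methylation, size distribution, galacturonic acid and acetylation. To test this enzyme, I will compare polygalacturonic acid, a methylated pectin and a sonicated portion of it at 0.1 and 2 mg/mL, after confirming that sonication reduced size and spared the esters.

To separate the effects, I can assay about fifteen pectins at 0.5 mg/mL and regress rate on the four standardized properties plus methylation squared. Size and methylation must not be strongly correlated, and the result should withstand dropping each pectin. I also need rate curves on large pectins near 0, 55 and 80% methylation.

I will order the wider panel and name an optimum, with its concentration range, only if regression and curves agree.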